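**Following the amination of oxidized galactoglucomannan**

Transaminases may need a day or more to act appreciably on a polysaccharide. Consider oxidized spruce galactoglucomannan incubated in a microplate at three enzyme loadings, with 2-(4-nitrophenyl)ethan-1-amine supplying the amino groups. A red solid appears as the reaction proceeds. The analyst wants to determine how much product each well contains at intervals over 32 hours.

Suspended solid makes the wells opaque and permits only rough estimates. Collected on an adhesive seal, the same material forms a transparent coating suitable for photometry.

Prepare quadruplicate 200 µL reactions containing polymer, enzyme, 10 mM donor and 20 µM pyridoxal phosphate in 50 mM HEPES, pH 7.5. Apply optically clear adhesive PCR film and record a baseline. **Incubate the plate inverted**, with liquid against the adhesive, at 37 °C and 600 rpm. For each measurement, turn it upright and **read through the original film** at 440 nm, averaging nine positions per well. Then invert it again. Changing the seal throws away the coating and lowers all subsequent values.

Calibrate with 0.1–1.0 mM pyruvate, treated identically until depleted. Subtract the line's intercept from each blank-corrected absorbance and divide by its slope. Above 1.0 mM product, use less volume per film area and recalibrate.

Gelled polymer can hold color away from the seal. After the last measurement, rinse the film, mount it on a clean plate, and read it and the remaining liquid separately.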